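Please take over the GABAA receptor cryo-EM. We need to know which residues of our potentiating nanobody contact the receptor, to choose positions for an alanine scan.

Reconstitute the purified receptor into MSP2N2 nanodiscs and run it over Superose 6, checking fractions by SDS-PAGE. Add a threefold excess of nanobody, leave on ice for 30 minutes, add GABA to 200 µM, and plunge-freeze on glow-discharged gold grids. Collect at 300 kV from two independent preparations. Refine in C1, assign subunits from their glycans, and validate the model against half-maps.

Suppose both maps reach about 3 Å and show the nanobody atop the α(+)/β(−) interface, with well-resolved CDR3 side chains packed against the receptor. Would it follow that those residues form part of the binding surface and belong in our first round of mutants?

Reading contacts from a cryo-EM map works best for a rigid complex whose particles align unambiguously, so I first want to know whether this receptor qualifies. Its five subunits look very alike, and particles misaligned by a fifth of a turn could blend α with β and put the nanobody at the wrong interface. Here, though, C1 refinement imposes no symmetry, the nanobody provides an alignment marker, and the glycans identify subunits independently. The α glycans inside the vestibule are readily distinguished from the β glycans on the outside.

Next I wonder whether removing the receptor from its membrane could create a misleading pose. Nanodiscs can influence helix packing and pore conformation, and 200 µM GABA will probably favour a desensitised state. That would matter if I were explaining how potentiation works. This epitope, however, lies atop the extracellular domain, far from the scaffold, and an agonist-bound receptor is a relevant partner for a potentiator.

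Could excess nanobody or the air-water interface produce an accidental contact? A threefold excess is modest, and random sticking should average into weak density. It is unlikely to give the same ordered side chains in two preparations. Nor is there a crystal lattice to force the partners together.

I also consider that an overall resolution of 3 Å can conceal a blurred peripheral domain, leaving a loop's sequence register uncertain. But the CDR3 side chains are themselves well resolved, and half-map validation guards against overfitting. That is enough to identify packing residues, even if individual hydrogen bonds remain tentative. Some contacts may contribute little binding energy, and other loops may also participate, but the claim is only that these residues form part of the surface. Their energetic importance is what the scan will measure.

I am confident that, given those maps, the risk of misidentifying the contacts is low. I would go ahead as planned and include those CDR3 residues in the first round of mutants.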